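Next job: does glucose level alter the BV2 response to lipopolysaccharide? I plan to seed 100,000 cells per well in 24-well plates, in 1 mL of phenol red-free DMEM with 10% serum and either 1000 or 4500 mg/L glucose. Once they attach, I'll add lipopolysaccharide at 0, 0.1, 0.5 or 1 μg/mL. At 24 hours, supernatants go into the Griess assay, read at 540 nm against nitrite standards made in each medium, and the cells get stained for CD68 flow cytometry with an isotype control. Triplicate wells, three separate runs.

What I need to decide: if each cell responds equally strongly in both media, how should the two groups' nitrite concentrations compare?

Let's start with what accumulates in the well. Nitrite concentration is output per cell, multiplied by the number of working cells over the 24 hours, divided by volume. We have the same seeding and volume in both groups and are assuming equal responses per cell, so a difference needs either unequal cell numbers or unequal detection.

Could the lower glucose starve the cells or slow their growth? At 1000 mg/L we have 5.6 mM, a normal blood concentration, giving about 5.6 μmol per well. As a rough estimate, activated, glycolytic cells might use 0.3 to 0.7 pmol each per hour. With an average of 150,000 to 200,000 cells over 24 hours, that comes to about 1 to 3.5 μmol. We should finish with around 2 mM or more, enough to support them through this short exposure. Exhausting the supply would take well over 1 pmol per cell per hour, or several times our seeding density. Lipopolysaccharide may itself slow growth or kill some cells, but it is present in both media. A cell count and viability dye at the flow harvest will easily confirm that the groups stayed comparable.

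Could the media read differently in the Griess assay? We have removed phenol red, glucose doesn't appreciably interfere at these concentrations, and standards made in each medium account for background and differences in colour development. That leaves little room for an artificial gap.

So we should see approximately equal nitrite concentrations in the two media at each lipopolysaccharide dose. Both should be near baseline without stimulation and clearly raised with it, possibly flattening between 0.5 and 1 μg/mL. The plan works as it stands, and a substantial, reproducible difference would point to glucose altering the cells' response.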